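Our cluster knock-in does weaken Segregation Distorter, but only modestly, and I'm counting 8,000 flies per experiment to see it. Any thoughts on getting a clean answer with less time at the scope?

I'd first look for a background where the effect is bigger. If your SD chromosome transmits at around 99 percent, drive may be so saturated that substantial protection rescues few sperm. Pilot a weaker SD haplotype or a less sensitive Responder chromosome with about ten males per genotype, aiming for control transmission of 75 to 90 percent. Not every haplotype responds to extra Responder RNAs, so include your current one. Then confirm the best combination in fresh crosses.

If the knock-in still carries a marker such as 3xP3-DsRed, excise it (with Cre if floxed) and pilot both versions. A strong promoter inside the cluster may blunt the insert's effect even when its small RNAs are abundant, though not every marker will interfere.

Also count fewer offspring from more fathers, because drive varies between males. Start with 25 single males per genotype and 50 randomly chosen offspring each. That is 2,500 flies, enough to detect about eight percentage points if the observed standard deviation between males is ten. Resample your existing counts to check this, and treat the father as the replicate.

Use males aged three to five days, a fixed mating window and constant temperature. Match backgrounds, ideally with an unrelated insert at the same site, and bring the knock-in through the mother, since inherited piRNAs may strengthen it. Include a cross through SD females to correct for viability.

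If the effect stays small, replace counting with digital PCR for the Sd-RanGAP duplication against a reference locus, using one pool of young larvae per father. Calibrate on known mixtures first. Alternatively, if a scoring marker outside the cluster photographs well, freeze each brood and score it with ImageJ, checking a few vials by eye.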